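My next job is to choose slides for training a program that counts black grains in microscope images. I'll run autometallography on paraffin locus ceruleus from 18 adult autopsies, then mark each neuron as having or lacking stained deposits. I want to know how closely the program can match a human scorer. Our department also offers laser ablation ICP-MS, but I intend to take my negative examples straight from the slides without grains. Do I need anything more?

I should be clear about what a negative means here. If it meant that the donor had no silver, mercury or bismuth, these slides would be a poor guide. Roughly half or more of unstained cases in this material show one of those elements when ablated, and a survey of carriers would need both techniques on every donor.

My labels, however, describe visible grains, and the standard for the program is a person looking at the same image. A neuron without grains is a correct negative even if the next section would map plenty of silver. A neuron with grains is a correct positive even if the map would be empty. No ablation result could alter a label, whatever makes the techniques disagree. I am not naming the metal in the grains either, so there is no call for a silver-removal step.

I'll run the stain with its ordinary controls, fix my scoring rule beforehand, name the classes "grains present" and "grains absent", and take the negatives from the slides as planned.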